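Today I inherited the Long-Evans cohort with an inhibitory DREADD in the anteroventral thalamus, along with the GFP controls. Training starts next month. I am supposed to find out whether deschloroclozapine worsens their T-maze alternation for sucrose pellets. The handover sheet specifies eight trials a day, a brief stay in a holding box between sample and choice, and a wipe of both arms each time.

Wiping only tackles smell. Partly silenced rats could still recognize the visited arm by sight or touch and appear normal. I need a rotated condition alongside the standard one, practiced for at least four drug-free sessions. While the rat is in the box, I will turn a cross maze 90° or 180°, varying angle and direction unpredictably. Then I will reblock north, release from south as before, and reward the room side opposite the sample. Delays must match across conditions, and controls must stay well above chance, since rotation may also be harder.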